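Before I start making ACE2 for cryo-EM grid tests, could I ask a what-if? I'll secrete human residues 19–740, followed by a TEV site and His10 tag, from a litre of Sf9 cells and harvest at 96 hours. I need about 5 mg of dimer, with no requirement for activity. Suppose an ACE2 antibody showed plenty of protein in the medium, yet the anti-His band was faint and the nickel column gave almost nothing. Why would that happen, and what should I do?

It happens because this protein removes its own tag. ACE2 is a zinc carboxypeptidase, meaning that it takes residues off C-termini, and in the construct and culture you describe it does so to its His tail. The cells export it normally, which is why the ACE2 antibody finds plenty. By harvest, much of it has lost the feature that both anti-His and nickel recognize. More baculovirus or more resin will not bring that back.

For your purpose, change threonine 371 to tryptophan. T371W obstructs the substrate pocket and keeps the tag intact, while the protein still forms its dimer. Some slight activity persists, and recovery is around 10 mg per litre.

Had you needed catalysis, you would have kept wild type, added 1 mM EDTA at infection, used EDTA-resistant resin and restored zinc before assaying. That route delivers at least tenfold less, and EDTA imposes the same penalty on the mutant, so don't use both.

Make T371W now and grow your one litre in medium without EDTA.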